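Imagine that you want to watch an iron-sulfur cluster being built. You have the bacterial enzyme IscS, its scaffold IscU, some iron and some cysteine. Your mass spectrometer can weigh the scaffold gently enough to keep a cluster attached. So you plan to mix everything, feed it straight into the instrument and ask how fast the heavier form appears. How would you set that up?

Most of you would reach for ammonium acetate, because it sprays beautifully. Unfortunately, it also inhibits the very reaction you came to watch. Your syringe is now a reaction vessel, so run the chemistry in 200 millimolar ammonium formate at pH 8.0. Even then, you give up some speed. Find out how much by following assembly at 456 nanometers, without oxygen, in formate and in Tris with sodium chloride, and taking the ratio of the starting slopes. Only then should you interpret your mass spectra, and only as kinetics in formate.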